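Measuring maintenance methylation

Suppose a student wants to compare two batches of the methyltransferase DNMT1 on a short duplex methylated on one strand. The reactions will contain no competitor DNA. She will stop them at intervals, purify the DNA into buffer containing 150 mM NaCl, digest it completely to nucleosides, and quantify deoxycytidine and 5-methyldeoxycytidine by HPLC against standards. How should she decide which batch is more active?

Each chromatographic peak arises as a nucleoside leaves the column and passes the detector, giving an area proportional to its amount. As DNMT1 works, the methylated peak grows at the expense of the unmethylated one.

Salt deserves special attention when methylation is instead detected through protein binding. In fluorescence polarization on short DNA without competitor, a GST fusion of three MBD1 methyl-binding domains discriminates poorly at 150 mM NaCl and well at 300–400 mM. Findings are not uniform across laboratories, so users of that assay compare salt concentrations with their own reagents.

Here, however, the column distinguishes the nucleosides. No binding protein contributes to the signal, and the ordinary analysis applies. The student converts peak areas to moles using her standards and calculates the methylated fraction as M / (M + C), where M is 5-methyldeoxycytidine and C is deoxycytidine. She subtracts the starting fraction, since one strand was already methylated, and fits the early, linear part of each time course. She keeps her planned buffer and selects the batch with the greater slope per microgram of enzyme.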